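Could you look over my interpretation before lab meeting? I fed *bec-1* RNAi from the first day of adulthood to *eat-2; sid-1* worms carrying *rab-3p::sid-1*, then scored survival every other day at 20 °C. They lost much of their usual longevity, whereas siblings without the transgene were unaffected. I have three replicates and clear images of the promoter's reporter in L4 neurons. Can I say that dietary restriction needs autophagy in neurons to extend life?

The usual approach credits neurons because *rab-3* is called neuronal, but its transgenes can also express in the intestine from about adult day 5. Your knockdown could therefore include the gut for most of the assay. Larval images miss this, as do siblings lacking the transgene that leaks.

Image the reporter on days 1, 5 and 10 beside age-matched nontransgenic worms. Because leakage varies between constructs, also measure silencing of an intestinal fluorescent reporter in aged adults of your actual strain. Until specificity is verified, say that *bec-1* is needed in neurons, intestine or both.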